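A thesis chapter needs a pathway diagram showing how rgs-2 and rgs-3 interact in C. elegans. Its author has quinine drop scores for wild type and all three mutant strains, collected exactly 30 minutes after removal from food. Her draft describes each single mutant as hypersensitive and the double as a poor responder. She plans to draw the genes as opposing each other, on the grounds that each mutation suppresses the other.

1. Do her scores justify that diagram?

No. Singles switch from defective to hypersensitive around 30 minutes off food, whereas the double takes roughly 45–60. A delay can masquerade as suppression.

2. What should she collect first?

She should test separate animals of every genotype, including wild type, at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine.

3. How should she decide?

She should plot mutant minus time-matched wild-type responses, extending rising curves because these timings are provisional. Late hypersensitivity in the double argues against suppression.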